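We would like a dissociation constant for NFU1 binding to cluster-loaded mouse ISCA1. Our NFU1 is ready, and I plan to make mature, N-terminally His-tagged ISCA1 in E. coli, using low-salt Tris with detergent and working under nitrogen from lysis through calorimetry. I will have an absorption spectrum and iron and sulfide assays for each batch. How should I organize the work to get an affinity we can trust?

Your affinity depends first on having soluble, loaded ISCA1, and purification under nitrogen can leave this construct as a precipitate. Do the lysis and nickel column in air, where it keeps nearly a full [2Fe–2S] cluster per dimer. You can still titrate under nitrogen.

Laboratories report differing loading and transfer for ISCA1, so test a portion on apo-ferredoxin anaerobically and let your batch measurements guide you.

If you find bands at 320 and 420 nm and just under one iron and one sulfide per monomer, put both partners into identical buffer and deoxygenate them. If loading is much lower, make a fresh batch, since your fit would mix binding by empty and loaded protein.

Next, hold an aliquot under nitrogen at the titration's concentration and temperature, beside a matched aliquot in air. If both cloud, try a lower concentration. If only the nitrogen sample clouds, try titrating in air, provided both partners' spectra hold steady there. If the nitrogen sample stays clear and loaded, run the calorimetry under nitrogen with a buffer blank.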